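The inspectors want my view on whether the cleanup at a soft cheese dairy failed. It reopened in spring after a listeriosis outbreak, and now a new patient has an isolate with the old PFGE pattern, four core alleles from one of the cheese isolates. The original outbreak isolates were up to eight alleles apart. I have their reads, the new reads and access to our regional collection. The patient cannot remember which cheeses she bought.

Before saying anything about the cleanup, I have to know whether this infection belongs to the dairy's outbreak. Four alleles sounds persuasive, but the same lineage may live at other producers. An isolate from one of them could be closer to a cheese isolate than the dairy's own isolates are to each other. What counts is whether it shares the variants that mark the dairy's clade, and there may be only a handful.

I therefore need many cheese and environmental genomes to see what they have in common. From the regional collection I'll add unrelated PFGE matches, plus an outgroup with the same sequence type and another pattern.

I'll merge assembly-based and assembly-free results into summary calls and ignore missing loci pairwise. Assembly-free core calls alone might lose the little signal there is.

The main choice is the tree. UPGMA presumes equal rates and could pull in a nearby stranger before a divergent dairy isolate, while a minimum spanning tree may leave the question open. I'll use neighbor joining, rooted on the outgroup. She is a provisional member if her isolate falls within the clade of dairy isolates and linked patients. Distances will go beside the tree.

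Whichever way it falls, I'll confirm with whole-genome SNPs. That means mapping to a closely related closed genome, removing clusters of three or more variants within 1,000 bases, building a bootstrapped maximum likelihood tree, and recounting without the outgroup.

Experience with such close calls is thin, so I'll make sure the known unrelated isolates land outside. For each exclusion I'll list the variants separating it from every member. Conflicts will send me to the reads, since the methods count indels, repeats and intergenic changes differently.

Confirmed membership would justify urgent resampling and tracing whether she ate cheese made after reopening. If she falls outside, her illness is no evidence that the cleanup failed, and we need to look for another source.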